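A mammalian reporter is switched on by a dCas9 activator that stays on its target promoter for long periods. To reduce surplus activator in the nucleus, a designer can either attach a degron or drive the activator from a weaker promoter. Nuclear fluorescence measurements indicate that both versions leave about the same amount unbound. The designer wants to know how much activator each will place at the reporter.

A binding site is vacated whether its occupant dissociates or is destroyed. The mean stay is therefore 1/(koff + kdeg), while the mean wait for a replacement is 1/(konC) at free concentration C. Dividing stay by stay plus wait gives

occupancy = konC/(konC + koff + kdeg).

Equal free activator equalises only the wait. Because dCas9 dissociates slowly, a degron can shorten the stay greatly, reducing recruitment below saturation. Use stable activator and the weaker promoter. The penalty depends on how readily bound dCas9 is degraded, so check by ChIP at matched free levels.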